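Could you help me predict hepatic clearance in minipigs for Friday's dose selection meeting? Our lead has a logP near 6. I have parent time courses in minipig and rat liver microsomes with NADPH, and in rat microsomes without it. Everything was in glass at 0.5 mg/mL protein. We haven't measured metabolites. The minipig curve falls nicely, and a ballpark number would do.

Most people would subtract the rat background and scale up the remaining slope. That could manufacture the entire clearance. Non-metabolic loss of such a greasy compound can vary by tens of percentage points between preparations, even under your matched conditions. How often this happens is poorly documented, so check directly.

1. Repeat both species with and without NADPH, in replicate, beside a microsome-free blank. Minimize plastic and standardize extraction.
2. Sample at zero and frequently thereafter, checking measured against added drug.
3. Within each species, compute 100 × (parent without NADPH − parent with NADPH) / starting parent. Anything within scatter is unresolved.
4. If background or noise competes with that signal, quantify metabolites with authentic standards, correcting for background and stock impurities. Their summed moles over starting parent moles give minimum conversion.
5. Scale only rates from the period of linear product formation, flagging depletion that products cannot explain.

If Friday comes first, present minipig parent recovery and say that the fraction metabolized is undetermined. Give no ballpark clearance, because all that loss might be non-metabolic.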